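A membrane chemist would naturally assume that keeping a new coating wet protects it. Yet never-dried layers of polymer and molybdenum disulfide can peel away in water, probably because they haven't settled closely against their support. The resulting leak could be blamed on oxidation.

A histologist can be similarly misled. Slices of aerogel implant survive cutting but come off common slides in the staining baths, possibly because they touch the adhesive so little. The hole resembles resorption. In each case, liquid removes something poorly anchored, and its absence is read as a property of the material.

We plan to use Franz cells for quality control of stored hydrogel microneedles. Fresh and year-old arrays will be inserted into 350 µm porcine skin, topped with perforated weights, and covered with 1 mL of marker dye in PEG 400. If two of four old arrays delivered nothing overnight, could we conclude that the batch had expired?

Here the array is the poorly anchored piece, and expiry is the tempting material explanation. Under a loose weight, needles can leave the skin before absorbing its water. They remain unswollen in PEG 400 and pass no dye, whatever their age, so good stock could be discarded. Drying and slide adhesives suit the other cases, but this one calls for a clamp.

1. Inspect the failures for a skin imprint and unswollen needles lying free.
2. Retest both batches inside 0.5 mm spacer rings, allowing room to swell.
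3. Press for 30 seconds and cover with a rigid open grid.
4. Clamp the stack, and then add dye.
5. Confirm that the needles stayed embedded before attributing any difference in delivery to storage.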